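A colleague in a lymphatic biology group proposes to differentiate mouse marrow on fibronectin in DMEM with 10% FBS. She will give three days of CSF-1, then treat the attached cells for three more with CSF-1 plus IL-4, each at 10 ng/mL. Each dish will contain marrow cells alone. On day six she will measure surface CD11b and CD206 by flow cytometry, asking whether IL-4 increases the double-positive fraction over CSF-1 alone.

The choice of serum deserves attention when mouse myeloid cells are mixed with lymphatic endothelial cells and scored for carrying both partners' labels. With at least one rat endothelial line, 10% FBS leaves few candidate hybrids. That assay calls for overnight attachment in serum, five days in serum-free DMEM with 1% BSA, and a check of cell counts and images.

Her dishes hold only marrow cells, however. Double-positive here means that two antibodies bind the same macrophage, and no label has to come from a partner cell. The reason for removing serum does not apply, and five days of starvation would add another variable to a straightforward cytokine comparison.

She should use the same serum lot for both groups, harvest them identically, and block Fc receptors before staining. Live singlet gating, single-stain compensation controls and fluorescence-minus-one controls will let her set the quadrants in the normal way. The plan is sound, and she should carry it out in 10% FBS as written.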